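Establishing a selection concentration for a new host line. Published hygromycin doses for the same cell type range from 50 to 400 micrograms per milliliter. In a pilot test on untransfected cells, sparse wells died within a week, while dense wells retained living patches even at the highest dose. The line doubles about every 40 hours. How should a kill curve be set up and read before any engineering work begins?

Run the curve at low density and keep the cells dividing throughout. Hygromycin kills crowded, slowly growing cells poorly, which probably explains the surviving patches.

Seed untransfected cells in a 24-well plate at about 20 percent confluence. The next day, add 0, 25, 50, 100, 150, 200, 300 and 400 micrograms per milliliter in triplicate, using the medium and drug lot intended for selection. Replace the drug medium every two to three days. With a 40-hour doubling time, allow 14 days. If a well approaches 70 percent confluence, split it into the same dose.

Score the wells at each feed, checking the edges, and confirm the endpoint with a viability stain on one replicate. The untreated control should grow normally. Give the remaining wells drug-free medium for another seven to ten days to distinguish dying cells from those able to recover.

Choose the lowest dose that kills everything by days 10 to 14 with no regrowth, since excess drug can eliminate genuine single-copy integrants. If sparse cells survive 400, repeat with fresh drug and extend to 800. If 25 kills everything within a few days, extend downward.

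During real selection, allow 48 to 72 hours after transfection, replate at the tested density, and include a mock-transfected dish to show when killing is complete.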